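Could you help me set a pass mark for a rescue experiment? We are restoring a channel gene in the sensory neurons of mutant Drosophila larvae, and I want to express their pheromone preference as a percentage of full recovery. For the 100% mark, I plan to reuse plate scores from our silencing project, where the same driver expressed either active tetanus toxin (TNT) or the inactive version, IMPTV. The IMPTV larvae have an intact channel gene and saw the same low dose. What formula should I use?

Larvae expressing inactive toxin can be less attracted than larvae expressing no toxin, scoring between those animals and silenced ones. Your proposed 100% mark may thus be too low, which could make a partial rescue look complete.

1. Breed a reference group with an intact channel gene, UAS-TNT and the driver's empty landing site. Match backgrounds throughout.
2. Test it alongside the mutant, rescued, IMPTV and TNT larvae. Include the driver alone to reveal any GAL4 effect.
3. For each plate, divide the difference between pheromone time and solvent time by total time.
4. Calculate recovery as 100 × (R − M)/(B − M), where R, M and B are the rescued, mutant and non-expressing reference means. Resample plates to obtain a confidence interval.
5. Decide beforehand how close to 100% counts as complete, and require the interval to fit within that margin.

Also estimate B minus the IMPTV mean, with its interval, to see whether your original benchmark falls short. It may not, but no standard factor can adjust the old scores. Until you have B, percentage of normal recovery is unknown.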